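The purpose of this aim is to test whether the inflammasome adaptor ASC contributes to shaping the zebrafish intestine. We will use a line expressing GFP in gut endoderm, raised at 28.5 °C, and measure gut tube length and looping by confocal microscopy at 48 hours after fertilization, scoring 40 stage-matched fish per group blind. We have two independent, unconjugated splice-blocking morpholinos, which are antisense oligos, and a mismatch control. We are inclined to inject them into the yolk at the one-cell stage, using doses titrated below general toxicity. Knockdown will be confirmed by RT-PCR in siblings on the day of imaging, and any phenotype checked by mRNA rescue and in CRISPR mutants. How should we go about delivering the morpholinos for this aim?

At the one-cell stage, the zebrafish yolk is continuous with the blastomere, and cytoplasmic streaming carries injected material upward into it. Morpholinos are small, uncharged and freely diffusing, so they follow this flow and are shared among the daughter cells, including the future endoderm. The gut therefore inherits the oligo long before it forms a tube, and no conjugate or tissue-directed delivery is needed.

Dilution could weaken the knockdown as development proceeds. Morpholinos resist nucleases, though, and the early embryo mostly subdivides existing material, so activity usually lasts for about three days. Gut looping takes place roughly between 26 and 30 hours, and imaging is at 48, both comfortably within that period. RT-PCR on the day of imaging tests splicing when the effect should be weakest.

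Splice blockers leave mature maternal mRNA and protein untouched, so any maternal ASC could soften an early phenotype. That would limit a negative result to the zygotic contribution, which is a normal boundary for this kind of experiment. Maternal stores also generally decline well before the gut loops, and a different injection route would not alter them.

Toxicity or developmental delay could shorten the gut and reduce looping without any specific role for ASC. Titration and stage matching deal with those directly, while blind scoring protects the measurements. Two independent oligos are unlikely to share an off-target effect, and the mismatch control, rescue and CRISPR mutants provide further separate tests of specificity. Forty fish per group can detect a difference of about two thirds of a standard deviation, which is adequate for a clear change in length. Knockdown throughout the embryo will not identify the tissue in which ASC acts, but the aim asks only whether it contributes.

Yolk injection at the one-cell stage is very likely to deliver the morpholinos to the right cells for long enough. It suits this aim, and the experiment can proceed with the titrated doses and controls already chosen.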